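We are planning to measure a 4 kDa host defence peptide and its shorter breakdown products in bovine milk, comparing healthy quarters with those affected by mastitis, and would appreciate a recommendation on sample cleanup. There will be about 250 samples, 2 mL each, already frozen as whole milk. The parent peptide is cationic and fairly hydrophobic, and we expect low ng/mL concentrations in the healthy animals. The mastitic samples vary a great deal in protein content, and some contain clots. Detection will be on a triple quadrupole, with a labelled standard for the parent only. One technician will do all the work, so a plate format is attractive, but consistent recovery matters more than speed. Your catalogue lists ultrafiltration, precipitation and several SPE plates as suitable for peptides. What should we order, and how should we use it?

Order a mixed-mode weak cation exchange (WCX) plate, 30 mg per well, and low-binding collection plates, and use it after acidic precipitation. Skip ultrafiltration, since your peptide will stick to membranes and retained casein, and clots will make losses uneven.

Thaw with protease inhibitors, homogenise thoroughly, and spike 500 µL of whole milk with labelled standard. Equilibrate for 15 minutes on ice before removing anything, because fat and clots can carry peptide. Add 1.5 mL acetonitrile containing 1% formic acid, mix for 10 minutes and spin hard.

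Dilute the supernatant fourfold with ammonium acetate to reach pH 6 to 7, and load in portions onto the conditioned plate. Wash with buffer, then 20% acetonitrile, and elute with two 250 µL portions of 75% acetonitrile containing 1% TFA. Concentrate without drying completely, and inject in about 20% acetonitrile.

First compare spikes before and after extraction in six healthy and six mastitic milks, including clotted ones. If the peptide is lost in the pellet, try 50% acetonitrile with 1% TFA. If less cationic fragments escape WCX, use polymeric reversed phase after evaporating the acetonitrile.

Randomise groups across plates, with pooled controls on each. The parent standard will not correct fragment recovery, so report fragments as relative amounts or buy standards for the important ones.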